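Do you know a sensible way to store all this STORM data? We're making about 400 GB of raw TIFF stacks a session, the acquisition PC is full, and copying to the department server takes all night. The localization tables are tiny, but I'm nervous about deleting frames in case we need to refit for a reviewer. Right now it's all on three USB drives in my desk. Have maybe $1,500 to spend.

Keep the raw frames, compress them losslessly, and buy a four-bay NAS with three 16 TB drives in RAID 5. That gives about 32 TB, or 80 sessions before compression, for roughly your budget. Add 2.5 or 10 gigabit Ethernet at both ends, and transfers should take around half an hour.

Deflate-compressed TIFF often saves a third to a half, but check that your fitting software reads it. Keep camera calibration and fitting settings with each dataset.

RAID isn't a backup, so schedule a nightly copy to the department server, and ask IT about cheap tape archiving, which is better for finished projects or several sessions a week. Copy those USB drives first, and verify checksums before deleting anything.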